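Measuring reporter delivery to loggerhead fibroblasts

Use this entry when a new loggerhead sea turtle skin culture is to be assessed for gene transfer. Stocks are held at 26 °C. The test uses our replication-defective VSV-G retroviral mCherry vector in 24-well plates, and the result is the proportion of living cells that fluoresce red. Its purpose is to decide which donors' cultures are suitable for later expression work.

1. Seed two plates at 26 °C, leaving room for growth, because the vector needs dividing cells.
2. Working at biosafety level 2, add vector to the test wells of the first plate. Leave its other wells, and the whole second plate, free of vector to serve as recovery controls.
3. **Incubate the first plate at 37 °C for 12–20 hours.** This step largely determines the result. It brings delivery to about a third of the cells, while infection at 26 °C is inefficient and can make a usable culture fail the assessment. No preliminary temperature comparison is required.
4. Hold the second plate at 26 °C, so that it shows growth without heat exposure.
5. Renew the medium on both plates and reunite them at 26 °C. The higher setting is for gene delivery only.
6. Compare attachment and growth in the two sets of control wells, since surviving the night does not guarantee that cells will divide.
7. After a week, score red cells as a share of live cells. Take forward cultures that are both labelled and proliferating.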